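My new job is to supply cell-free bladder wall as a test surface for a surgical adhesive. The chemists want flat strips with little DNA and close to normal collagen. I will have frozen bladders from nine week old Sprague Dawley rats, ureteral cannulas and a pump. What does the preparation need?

My instinct is to inflate them with detergent, but that leaves double or triple the DNA per wet weight, and much less collagen and glycosaminoglycan, than draining through a cut apex. I don't know why, and I needn't settle that to choose. Strips get cut anyway, so a closed organ buys me nothing.

I'll thaw each bladder and snip off its apex first. Then I'll feed both ureters at 3 ml/min with 1% Triton X-100 for six hours, deionized water for one and 1% SDS for two, and wash well.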